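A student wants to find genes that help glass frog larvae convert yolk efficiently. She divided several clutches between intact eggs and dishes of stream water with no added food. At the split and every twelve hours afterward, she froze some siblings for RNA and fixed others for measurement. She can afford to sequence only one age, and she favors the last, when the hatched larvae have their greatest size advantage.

Question 1. What should she examine before choosing, and why?

Answer. She should view the fixed larvae of both groups from the belly side, dissecting where necessary, and separately record yolk, foreign matter and feces. Larvae given no food can still fill their guts within two days in water, while unhatched siblings have no access to debris. Her supposed efficiency genes could simply be responding to a meal.

Question 2. If the oldest swimmers contain debris, can she remove it, reweigh them and proceed?

Answer. No. That removes undigested mass but leaves any tissue built from food. She should choose an age before ingestion began and check that efficiency actually differs there, dividing dry tissue gain by dry yolk loss for each clutch and treatment, with gut contents excluded.

Question 3. What if the size advantage appears only after the debris does?

Answer. She can study responses to life in water, but cannot attribute them to yolk conversion. Nor has she shown that feeding caused the growth. Evidence for incidental feeding is narrow and qualitative, so both explanations remain open.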